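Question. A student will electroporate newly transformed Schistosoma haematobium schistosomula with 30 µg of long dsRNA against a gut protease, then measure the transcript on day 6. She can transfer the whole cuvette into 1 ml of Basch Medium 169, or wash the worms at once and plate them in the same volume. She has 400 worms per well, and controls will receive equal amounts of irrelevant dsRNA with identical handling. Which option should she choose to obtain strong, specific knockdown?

Model answer. One might fear that carried-over RNA or buffer would depress the transcript nonspecifically, but the identically handled controls account for that.

The options differ in how long the organism meets the active substance. Where a momentary treatment is followed by days of contact, two routes of entry are open, and success does not reveal which one mattered. What looks like a cleaning step may therefore close the more productive route.

Transferring the cuvette gives this student a six-day soak at about 30 µg/ml as well as a pulse. Washing gives her the pulse alone, and risks making an effective dsRNA look inactive.

The size of that risk is known only from a relative. In newly transformed S. mansoni, continued soaking can account for most silencing, probably because the gut takes in dsRNA almost at once. A washed pulse yields 0–15% knockdown for gut genes and roughly 50% for tegument genes. Soaking yields about 75% or more for both, with or without a pulse. Reports from other laboratories are mixed, so these figures justify a test in S. haematobium and cannot replace one.

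She should transfer the whole cuvette and leave the dsRNA in place until harvest. Her first experiment should also include a washed group and an unpulsed group soaked at 30 µg/ml, each with its own control. The washed group will estimate what the pulse achieves, and the unpulsed group will show whether she needs it.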